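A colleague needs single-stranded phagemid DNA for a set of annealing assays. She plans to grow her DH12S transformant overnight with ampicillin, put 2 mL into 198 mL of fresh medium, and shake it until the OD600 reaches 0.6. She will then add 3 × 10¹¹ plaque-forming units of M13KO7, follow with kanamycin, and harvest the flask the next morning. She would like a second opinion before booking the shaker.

The step that matters most is the addition of helper, and she has put it in the right place. By then the culture will be at its full 200 mL and at the density where ssDNA yield levels off.

The hundredfold dilution might catch a reviewer's eye. With this host and helper, diluting cells that are already infected can leave no recoverable ssDNA, and infecting a barely turbid culture lowers the yield several-fold. Experience of these losses varies from lab to lab, so anyone wanting to infect early or expand afterward should first compare that schedule with a dense, undiluted infection in small flasks.

Her starter, however, contains no helper when she dilutes it. She is simply growing uninfected cells, and nothing is diluted once the phage goes in. Her dose comes to about three phage per cell, enough to infect nearly all of them, and a larger one would bring no more DNA. She can confirm the yield on her usual gel. She should book the shaker and run the plan unchanged.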